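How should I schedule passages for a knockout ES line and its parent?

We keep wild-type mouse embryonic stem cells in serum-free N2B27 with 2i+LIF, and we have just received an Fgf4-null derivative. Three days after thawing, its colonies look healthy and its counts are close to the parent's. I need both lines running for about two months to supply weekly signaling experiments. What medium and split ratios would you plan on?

Best answer: Give the knockout serum from the start. Fgf4-null cells can proliferate severely more slowly during long-term culture in serum-free 2i+LIF. Sharing one medium looks safe because FGF4 is considered dispensable for self-renewal and 2i already inhibits MEK downstream of it. The slowdown can happen anyway, for unknown reasons, and three good days do not exclude it.

1. Grow the knockout on fibronectin in 2i+LIF plus 10% fetal bovine serum. Keep 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The parent can stay serum-free.

2. Remove serum at least one day before each experiment, because its signals can obscure those the cells make. For close comparisons, consider giving a parental control the same serum history.

3. Count at every passage, since serum may not restore the full parental rate. Fold expansion, F, is cells harvested divided by cells seeded, and doubling time over an interval t is t × ln(2)/ln(F). Split no more thinly than 1:F.

4. To have N cells after k passages, seed at least N/F^k, using the knockout's recent counts.

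5. Plot cumulative population doublings for both lines throughout, adding log2(F) at each passage. If the knockout slows, compare sister cultures with and without serum, ideally in independent clones, before deciding you have a bad clone.

If you cannot use serum in the working culture, expect much lower yields, gentler splits and longer intervals. Bank early, keep the serum-free period short and hold a backup in serum. Recombinant FGF4 rescues differentiation without inhibitors, but you would need to test whether it rescues growth under MEK inhibition.

This advice rests on practical experience in one parental background, without reported growth curves, so let your own plot tell you the size and onset of any slowdown.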